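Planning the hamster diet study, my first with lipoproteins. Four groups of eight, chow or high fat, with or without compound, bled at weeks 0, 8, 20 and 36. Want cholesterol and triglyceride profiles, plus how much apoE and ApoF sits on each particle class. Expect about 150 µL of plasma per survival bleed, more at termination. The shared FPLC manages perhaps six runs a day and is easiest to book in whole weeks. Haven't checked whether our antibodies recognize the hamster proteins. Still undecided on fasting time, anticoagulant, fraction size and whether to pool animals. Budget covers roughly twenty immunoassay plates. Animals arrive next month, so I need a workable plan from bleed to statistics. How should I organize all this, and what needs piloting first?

Build the schedule around fractionating fresh plasma, because frozen storage may shift apoE and ApoF off their particles. Each timepoint needs 32 runs, so book two weeks and stagger diet starts and bleeds in eight blocks, each with one animal per group.

1. Test the antibodies now on hamster plasma, checking band size, dilution linearity and detection in fractions. Targeted mass spectrometry is the fallback.

2. Pilot spare animals, including fat-fed ones, for recovery and stability over 48 hours at 4 °C. Bank samples for fractionation only if you have validated the full storage period, trying 10% sucrose. Human ApoF leaves LDL over months at −80 °C and elutes near 96 kDa, which a quick freeze-thaw test misses. Hamsters may differ, so look for that peak in anything you bank.

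3. Fast for about four hours at a consistent time, collect into EDTA and run within a day. Keep animals separate, since pooling sacrifices replication.

4. Inject 100 µL onto a Superose 6 column and collect 0.5 mL fractions. Assay cholesterol and triglyceride, then combine into VLDL, LDL, HDL and lipoprotein-free pools. Free glycerol can give a late false triglyceride peak.

5. Immunoassay those pools plus plasma at weeks 0 and 36. Both proteins in duplicate take about sixteen plates, leaving four for pilots and repeats. Freeze the intermediate pools.

6. Choose one primary endpoint and fit a mixed model with diet, compound, time, their interactions and block, with animal as a random effect.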